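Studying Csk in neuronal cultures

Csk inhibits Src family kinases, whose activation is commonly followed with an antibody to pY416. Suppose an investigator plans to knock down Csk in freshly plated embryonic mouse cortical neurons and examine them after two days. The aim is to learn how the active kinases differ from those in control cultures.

Whole-lysate blotting is insufficient here. Total pY416 changes very little, whereas the fraction that co-purifies with surface proteins grows, possibly through local activation or through greater binding of kinase that is already active.

To detect this, label intact cells with sulfo-NHS-biotin, quench, and lyse in an SDS-free buffer, which preserves the associations. Keep an input sample and isolate labeled proteins from the rest with streptavidin. Treat knockdown and control identically, and blot matching proportions for pY416 on a single membrane. Present the pull-down signal, the input signal and the first divided by the second.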